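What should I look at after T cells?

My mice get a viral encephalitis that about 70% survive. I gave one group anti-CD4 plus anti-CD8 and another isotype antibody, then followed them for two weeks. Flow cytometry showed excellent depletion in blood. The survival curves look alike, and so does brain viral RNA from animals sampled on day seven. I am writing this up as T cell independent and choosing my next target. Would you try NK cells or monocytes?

**Best answer:** I would stay with T cells, because you have only measured the net effect of losing both subsets. They can regulate each other and cause injury themselves, so mice missing just one can die more often than mice missing both.

Repeat with four simultaneous arms: isotype, anti-CD4 alone, anti-CD8 alone and the pair. Power it for the single arms. From a baseline near yours, allow roughly 25 mice each to detect survival dropping to 20%, or 70–80 for 40%. Use log-rank tests against isotype at 0.05/3, plus corrected comparisons of the pair with each single arm.

Your sampling also ended early. Similar loads at one week can precede poor clearance, so keep depleting, record daily weights and assay survivors' brains around day 21. Verify depletion in the brain itself using a few spare mice.

This reversal rests on one immunodeficient model, and elsewhere double depletion can be the worst treatment. See which pattern your survival, weight and late RNA data follow. Move on only if recovery and clearance are unaffected and all three survival intervals exclude worthwhile effects.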